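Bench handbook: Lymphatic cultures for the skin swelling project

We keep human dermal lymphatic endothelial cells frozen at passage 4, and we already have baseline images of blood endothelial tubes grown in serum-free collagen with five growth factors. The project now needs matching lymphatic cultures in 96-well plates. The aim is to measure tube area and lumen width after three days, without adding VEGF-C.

1. Mix cells at 2 million/mL into 2.5 mg/mL collagen I, and allow 30 minutes for setting, so that single cells are held in three dimensions.
2. Supplement Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SCF and SDF-1α (40 ng/mL each). This supports blood endothelial tubes, but alone it leaves lymphatic cells mainly as cords that seem to break up.
3. **Put four drugs into the very first feed, because this step matters most.** Forskolin (10 µM) and IBMX (100 µM) raise cyclic AMP, SB239063 (10 µM) blocks p38, and tubacin (10 µM) blocks HDAC6. They are thought to restrain contraction and regression. Neither VEGF-C nor phorbol ester is required.
4. Renew factors and drugs at 48 hours, when hollow branches should be emerging. Fix at 72 hours, since later stability is unknown.
5. Stain for CD31 and inspect confocal cross-sections, because cords resemble tubes from above. Measure at preset positions to avoid bias.
6. Keep factors-only wells on every plate, since the recipe rests largely on one laboratory's images.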